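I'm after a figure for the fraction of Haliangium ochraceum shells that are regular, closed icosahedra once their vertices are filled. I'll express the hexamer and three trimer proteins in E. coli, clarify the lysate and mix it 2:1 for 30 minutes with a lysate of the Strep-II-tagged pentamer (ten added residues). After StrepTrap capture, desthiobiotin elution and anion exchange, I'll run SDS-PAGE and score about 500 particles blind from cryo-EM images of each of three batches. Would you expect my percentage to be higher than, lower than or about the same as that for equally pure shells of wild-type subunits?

Let me start with when the shape gets decided. The hexamer and trimers assemble in E. coli before they ever meet the pentamer, so the facets and overall geometry come from untagged proteins. The pentamer then plugs vacancies in an existing cage.

Could the tag spoil that last step? It would have to obstruct the pentamer's contacts with the surrounding hexamers, or strain them enough to distort a shell of several megadaltons. Ten residues is a small, flexible addition, and these pentamers make their contacts through the edges of the folded domain, leaving room for a short terminal tail in the solvent. Any shell captured on StrepTrap must also carry pentamer that has docked with its tag accessible. Even if docking were somewhat weaker, I'd expect a lower yield or an occasional empty vertex, with little reason for the facets to rearrange.

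As for the counting, broken or irregular particles will come from imperfect assembly, handling and freezing, which equally pure wild-type shells would also experience. With 500 particles, sampling error is at most roughly two percentage points per batch (one standard error), and three batches will show how much the preparations vary.

I'd expect about the same percentage as for wild-type shells, probably with a large majority scored as regular, closed icosahedra.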